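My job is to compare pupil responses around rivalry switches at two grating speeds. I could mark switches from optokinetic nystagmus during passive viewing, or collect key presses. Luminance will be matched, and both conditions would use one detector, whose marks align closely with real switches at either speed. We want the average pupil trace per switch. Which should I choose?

An automatic detector supplying events for a comparison makes me think about miscounting. Nystagmus can overcount slow switchers and undercount fast ones even while correlating well with reports, probably because false alarms arrive steadily and misses grow with the number of switches. Group differences in rate then shrink.

But that damage requires the count to be the outcome. Mine is a waveform averaged over events, and leaving some out mainly costs precision. What I need is marks that fall on real switches and the same detector throughout, and I have both. Pressing keys would also add a pupil response of its own. I'll use nystagmus, cut epochs around its marks, and average as usual.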